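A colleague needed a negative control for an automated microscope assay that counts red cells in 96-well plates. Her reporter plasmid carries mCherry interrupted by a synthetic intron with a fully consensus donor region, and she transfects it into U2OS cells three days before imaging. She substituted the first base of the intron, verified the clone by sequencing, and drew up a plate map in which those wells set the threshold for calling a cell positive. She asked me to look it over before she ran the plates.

The cloning is sound, but this control will probably glow. Her choice follows experience with natural genes, where losing the first intron base is crippling. In a transfected reporter with consensus flanks, changing either donor base alone leaves a substantial fluorescent population, sometimes near the parent's. The flanks probably maintain U1 pairing, and abundant plasmid lets imperfect splicing make enough protein. A microscope will see that protein just as a cytometer does, so her threshold would be too high and would discard real positives.

Darkness takes two hits. I recommended changing both the first and second intron bases. One donor change plus an altered flank, meaning the last exon base or intron positions three to six, is an alternative.

She should transfect the double mutant, her single mutant and the parent in separate wells, each with a transfection marker. Among marked cells, she should compare percent positive and intensity, accepting the control only if it matches marker-only wells. The rule rests on flow measurements of one intron in two cell lines, so that pilot plate matters.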